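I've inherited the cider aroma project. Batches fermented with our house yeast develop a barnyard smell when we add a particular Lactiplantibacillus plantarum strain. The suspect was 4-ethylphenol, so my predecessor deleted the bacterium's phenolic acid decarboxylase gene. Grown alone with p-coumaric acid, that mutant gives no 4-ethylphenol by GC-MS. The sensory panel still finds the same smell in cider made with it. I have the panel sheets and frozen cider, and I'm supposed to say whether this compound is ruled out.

What can this mutant still do? The route has two steps. The decarboxylase turns p-coumaric acid into 4-vinylphenol, and a reductase turns that into 4-ethylphenol. Only the first is gone. Many yeasts release 4-vinylphenol, which the bacterium can take up. The pure culture had no such supplier, so its clean trace tells me little about cider. Another round of sniffing would leave the same gap.

The strain I really need is an in-frame deletion of the reductase gene, vprA, in the same parent. I won't substitute a regulator knockout, because that could leave some reductase activity. I'll ferment the parent and both mutants with our usual juice and yeast, then give the panel coded samples.

Alongside that, I'll grow each strain alone with and without 4-vinylphenol, after finding a dose that doesn't slow growth. I'll record both odor and 4-ethylphenol. I need a solvent control and an uninoculated precursor control, especially as vinylphenol has its own smell.

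I should settle the interpretation now. If only the reductase mutant loses the barnyard note, and it alone fails to convert the added precursor, the early mutant was probably finishing someone else's intermediate. If both deletions reduce the note in the new batches, the bacterium probably supplies its own. If neither does, its 4-ethylphenol is probably unnecessary for the smell.

Then I'll restore vprA to see whether the odor returns, and count bacteria in case a mutant simply grows badly. I'll measure both phenols in the cider, starting with the frozen samples today. To test the yeast as the donor, I must first confirm that it makes no 4-ethylphenol alone.

I haven't shown any of this in our tanks yet. My interim answer is that the bacterial decarboxylase is dispensable and that the compound has not been ruled out.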